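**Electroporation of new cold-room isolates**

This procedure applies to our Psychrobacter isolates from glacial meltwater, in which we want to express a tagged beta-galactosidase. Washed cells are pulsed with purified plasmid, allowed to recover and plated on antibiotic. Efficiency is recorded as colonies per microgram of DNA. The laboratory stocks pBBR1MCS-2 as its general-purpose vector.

1. Choose a shuttle with a native Psychrobacter replicon unless another vector is already proven in your isolate. pBBR1MCS-2 may not replicate here, and no pulse setting can fix that.
2. Electroporate the empty shuttle and plain pBBR1MCS-2 separately, because results vary between laboratories and the plain vector sometimes works. Colonies with only the shuttle suggest a replication barrier.
3. Recover intact plasmid from purified transformants, since resistance alone can mislead.
4. Before cloning, measure the fraction still resistant after unselected growth for your assay's duration, because expression depends on retention.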